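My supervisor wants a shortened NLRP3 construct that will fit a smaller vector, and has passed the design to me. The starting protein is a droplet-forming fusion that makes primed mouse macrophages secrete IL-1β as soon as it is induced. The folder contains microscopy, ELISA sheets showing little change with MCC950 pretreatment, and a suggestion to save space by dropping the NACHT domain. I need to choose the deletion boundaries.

Cutting NACHT assumes that the MCC950 result proves it idle. Yet the droplets themselves may loosen the closed conformation this drug relies on, even in pretreated, unmutated protein. That explanation is only inferred from a few fusions, so I should check ours.

I'll confirm the stock on R258W, then titrate CY-09, oridonin, RRx-001 and G5 against vehicle, counting only doses that spare a pyrin domain trimer. I'll also disable Walker A. If those drugs inhibit and the mutant goes quiet, NACHT stays. If neither matters, I can try deleting it.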